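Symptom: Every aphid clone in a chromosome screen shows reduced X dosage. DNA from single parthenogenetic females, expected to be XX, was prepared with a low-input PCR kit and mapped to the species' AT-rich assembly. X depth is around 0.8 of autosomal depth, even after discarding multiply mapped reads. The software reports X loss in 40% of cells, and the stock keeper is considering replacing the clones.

Possible cause: PCR may under-recover an AT-richer chromosome. In the nematode Strongyloides ratti, an X just two points lower in GC can show about a third less depth in normal females.

Remedy: Keep the clones and compare X and autosomal GC content. Findings are mixed and may not extend to aphids, so run replicate, cytologically confirmed XX females through the identical workflow. With their depth ratio b and a sample's ratio R, the fraction of XO cells is 2(1 − R/b). If controls also read 0.8, the apparent loss disappears.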